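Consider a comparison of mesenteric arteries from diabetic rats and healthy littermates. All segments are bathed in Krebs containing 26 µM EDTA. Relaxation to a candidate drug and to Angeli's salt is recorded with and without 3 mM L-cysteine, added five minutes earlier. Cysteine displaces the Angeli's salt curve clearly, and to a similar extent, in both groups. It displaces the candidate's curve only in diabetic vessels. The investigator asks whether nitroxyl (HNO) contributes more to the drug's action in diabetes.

A group difference in cysteine sensitivity is interpretable when scavenging works in both groups. In buffer lacking a chelator, cysteine can inhibit a known HNO donor in diabetic arteries yet miss it in healthy ones, imitating a change of mediator. Here EDTA was present, and Angeli's salt was inhibited in each group. The ordinary comparison can proceed.

1. Fit the full concentration-response curves for each animal, obtaining pEC50 and maximal relaxation for each agent with and without cysteine.

2. Calculate ΔpEC50 as the control value minus the value with cysteine. Convert it to a fold shift using 10^ΔpEC50. A difference of 0.6, for example, corresponds to about fourfold.

3. Calculate the change in maximal relaxation. Either reduced potency or a reduced maximum constitutes inhibition, so a displaced curve that still reaches full relaxation qualifies.

4. Report both changes with confidence intervals, alongside the Angeli's salt results and the buffer recipe.

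5. Compare the size of the cysteine effect directly between groups. Significance in one group and its absence in the other does not itself demonstrate a difference.

6. Interpret each group against its own positive control. In the diabetic arteries, both agents were inhibited, which supports HNO involvement. In the healthy arteries, only Angeli's salt was inhibited, which argues against extracellular HNO, provided the candidate's maximum was also unchanged.

If the direct comparison bears out the difference, the investigator can report that the findings support a greater HNO contribution in diabetes. The wording should stop short of proof, because cysteine can also inhibit other relaxants, including sulfide donors. That limit applies to any positive cysteine result and gives no reason to repeat these experiments.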